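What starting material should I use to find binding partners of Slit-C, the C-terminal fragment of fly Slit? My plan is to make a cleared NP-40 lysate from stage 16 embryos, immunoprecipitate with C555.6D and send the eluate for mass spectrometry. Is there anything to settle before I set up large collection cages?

First find out which fraction holds your bait. Some embryo extracts seldom show Slit-C despite cleavage, and your antibody also recognizes full-length Slit, so you could end up identifying partners of the uncut protein. Other labs see the fragment easily, which makes a pilot with your own buffer worthwhile.

Blot a little lysate with anti-Slit-N at 1:50,000 and C555.6D at 1:100. Inspect both the 40 and 80 kDa regions. A true 80 kDa Slit-C band should almost disappear in amontillado mutants. If neither fragment shows, test detection with a positive control.

If Slit-N is the only fragment, cleavage has occurred. Blot a hot-SDS extract of the pellet, plus the medium from about 75 embryos dissociated in 500 µL of M3 with six loose-pestle Dounce strokes. Any concentrator needs a cutoff well below 40 kDa. Hot SDS disrupts complexes, so a pellet signal would call for working out a gentler extraction.

Set up the large cages once you have a native fraction with detectable Slit-C, and use that as your input.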